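A treatment can ruin most of a specimen and still spare the little that detection requires. Spiders kept for years in 95% ethanol at room temperature can yield thousands of gene sequences from their RNA. Dehydration probably slows decay, and assembling a sequence takes only overlapping pieces.

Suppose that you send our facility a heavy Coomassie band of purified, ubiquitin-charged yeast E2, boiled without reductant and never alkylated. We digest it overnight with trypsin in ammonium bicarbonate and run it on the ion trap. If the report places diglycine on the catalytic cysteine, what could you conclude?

This would be a delicate feature turning up after harsh handling, which invites dismissal. But heavy losses from a rich source can leave a readable remainder. Your band is the spider, digestion is the years in storage, and the modified peptide is the usable RNA. Rejecting the match as impossible could discard a real site.

Cysteine thioesters, like serine esters, can survive this preparation when the conjugate is abundant. Accept the site if the precursor mass is accurate, fragments exclude neighbouring serines, and the signal is absent from a no-ATP control. Send the charged active-site serine mutant too, so that we can test both linkages. Do not read occupancy from intensity, because heat and long alkaline incubations can still remove ubiquitin. For scarce samples, denature in SDS at room temperature.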